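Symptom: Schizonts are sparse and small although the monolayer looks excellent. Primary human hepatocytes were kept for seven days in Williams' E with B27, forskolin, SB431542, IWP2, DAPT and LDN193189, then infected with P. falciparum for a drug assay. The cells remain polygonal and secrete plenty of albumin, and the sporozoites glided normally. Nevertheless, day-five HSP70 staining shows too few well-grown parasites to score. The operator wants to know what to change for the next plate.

Suspect the five-compound mixture. It preserves hepatocyte differentiation yet supports schizonts poorly, even though three ingredients help alone.

Return to serum-free Williams' E with B27 and test additives separately. Try 0.5 µM IWP2 for size, 10 µM SB431542 for counts, or 5 µM DAPT for both. Choose by parasite counts and area on days five and seven, since albumin cannot predict either. Smaller combinations are untested, so adopt one only if it outperforms both the base medium and its best ingredient with the same donor and sporozoite batch.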